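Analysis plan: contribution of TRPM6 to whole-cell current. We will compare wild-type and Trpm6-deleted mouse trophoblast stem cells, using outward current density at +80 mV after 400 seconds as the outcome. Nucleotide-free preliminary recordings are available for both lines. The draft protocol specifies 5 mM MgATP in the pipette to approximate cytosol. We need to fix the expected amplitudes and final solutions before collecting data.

The channels here are endogenous, so 5 mM MgATP will substantially inhibit both lines. We will not assume the insensitivity reported for overexpressed TRPM6/TRPM7, which would overstate the wild-type amplitude about threefold.

Each line's nucleotide-free mean will be multiplied by 1 / (1 + ([MgATP]/IC50)^h). We will use an IC50 of 3.2 mM for wild type and 1.5 mM for the deletion, provisionally taking h as 1.8 for both. About 30% and 10%, respectively, should remain at 5 mM. Unequal inhibition alone would thus widen the genotype ratio roughly threefold and could bring the deletion line close to leak.

We will therefore record both lines at 0 and 2 mM, which is still within the cytosolic range and should leave about 70% and 40%. The nucleotide-free comparison will estimate the baseline difference, and the ratios within each line will estimate MgATP sensitivity. Free Mg2+ will be matched throughout.

These fractions are calculated, so an interleaved pilot will check them, followed by titration and refitting if they disagree. Cell numbers will come from pilot amplitudes and variances in the final solutions.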